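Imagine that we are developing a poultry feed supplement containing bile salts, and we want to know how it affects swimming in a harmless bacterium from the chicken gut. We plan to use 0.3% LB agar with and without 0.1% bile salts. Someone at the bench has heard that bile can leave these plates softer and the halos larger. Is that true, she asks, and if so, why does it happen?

Yes, it can. With E. coli, bile salts at 0.1% or 0.8% can give a less firm gel and a larger halo. With our organism and our preparation, we should be ready for the same thing and check.

Why the halo grows is harder to say. It is tempting to join the two facts and say that cells meet less resistance in a weaker gel, and perhaps they do. But bile could also wet the surface, or change how cells swim while they are bathed in it. Each would give you a bigger circle, and the size of the circle won't tell you which you have.

So begin with no bacteria at all. Bring both gels to the assay temperature, put identical little beads on them, wait a fixed time, and measure how far they have sunk. If the depths are the same, equal agar is fine. If the beads go deeper with bile, our first move is to try more agar in those plates, working up from three grams per litre until the depths match.

Now inoculate three sets: the control, the original bile plates and the firmed bile plates. If the extra spread is gone in the third set, softening becomes our best explanation. And please don't adjust the agar until the halos match. You would have built the answer "no effect" into your experiment.

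Next, compare growth rates, and film cells in broth with and without bile, measuring how fast they go and what fraction move. That keeps the bile and gets rid of the gel, although you lose sight of chemotaxis.

Couldn't we just grow the cells in bile and spot them on plain plates? That asks about past exposure. Such cells can spread as far as untreated ones, and you would still not know what they do while bile is present.

For our supplement, then, we test the gels first, and we report a larger halo as more spreading, cause unsettled, unless the growth data and films support a change in motility.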